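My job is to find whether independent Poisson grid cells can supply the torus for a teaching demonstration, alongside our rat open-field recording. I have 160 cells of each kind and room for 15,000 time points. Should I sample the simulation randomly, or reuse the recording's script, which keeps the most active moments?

That script was tuned on something else, and a borrowed setting can make a capable candidate look incapable. Indole shields bacteria from an antibiotic, yet a mutant can seem unprotected at the parent's dose and be protected at another.

My simulation is the mutant. With the script I could wrongly reject it as unable to make a torus.

Random sampling is the better choice for it. Non-oscillating Poisson cells show their torus that way, while recordings largely lose theirs and need the most active vectors, probably because those catch oscillation peaks. Since the two will appear together, I'll show each under both rules, with 15,000 vectors apiece. I'll also add a simulation with a shared rhythm, which should follow the recording.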